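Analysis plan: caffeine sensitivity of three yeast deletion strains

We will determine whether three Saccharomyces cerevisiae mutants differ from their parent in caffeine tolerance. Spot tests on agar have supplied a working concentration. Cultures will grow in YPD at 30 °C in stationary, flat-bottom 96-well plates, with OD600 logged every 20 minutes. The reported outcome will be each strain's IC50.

Curves will be interpreted only once wells grow as uniform lawns. Thin inocula settle into discrete colonies whose positions relative to the beam affect OD, so founder counts cannot predict precision.

Our provisional inoculum is log-phase cells at a final cuvette OD600 of 0.01 in 200 µL. As this is not a universal threshold, we will pilot 0.002, 0.005, 0.01 and 0.02 in six wells each, accepting the lowest with even coverage and overlapping replicates.

Wells will receive 100 µL each of double-strength cells and caffeine, mixed gently five times. Ten twofold dilutions will begin at twice the agar concentration. After a day, we will inspect all wells with growth, including treated ones. Discrete colonies will trigger a repeat with more cells.

We will take all ODs when the untreated parent leaves exponential growth, typically at 16–20 hours, and normalize to each strain's untreated control. We will fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as slope. We will avoid growth rates, which strongly inhibited wells cannot supply.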